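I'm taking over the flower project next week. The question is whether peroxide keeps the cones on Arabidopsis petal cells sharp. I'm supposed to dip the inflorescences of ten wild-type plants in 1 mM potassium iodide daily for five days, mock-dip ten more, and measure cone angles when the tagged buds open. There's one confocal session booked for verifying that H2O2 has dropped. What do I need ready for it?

I need two dyes ready. Seeing less H2O2 would tempt me to treat that as the whole explanation for flatter cones, but Arabidopsis petals dosed repeatedly with iodide also show a stronger superoxide signal. That comes from images judged by eye with a lone dye, so I want numbers of my own. Results aren't uniform across labs, either, as iodide suppresses superoxide staining in ROS-overproducing mutant or pathogen-challenged roots.

I'll split petals from several plants per group between two dishes of 50 mM PBS, pH 7.4. Superoxide gets 40 µM dihydroethidium for half an hour (excitation 514 nm, emission 520–600 nm). Peroxide gets 10 µM CM-H2DCFDA for half an hour and three rinses (excitation 488 nm, emission 500–570 nm). Settings stay the same between dipped groups, and I'll compare like regions of epidermis.

The stains won't reveal which oxidant controls cone angle. I expect dihydroethidium to come out above mock, so I'll reserve flowers for confirmation with nitroblue tetrazolium and write up the angles as an iodide effect accompanied by both ROS changes.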